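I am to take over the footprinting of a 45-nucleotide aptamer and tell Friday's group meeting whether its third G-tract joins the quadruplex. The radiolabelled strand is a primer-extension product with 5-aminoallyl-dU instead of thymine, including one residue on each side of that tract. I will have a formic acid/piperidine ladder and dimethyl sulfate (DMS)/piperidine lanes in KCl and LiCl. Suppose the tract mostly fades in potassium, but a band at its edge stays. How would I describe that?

I mustn't call it an exposed guanine yet. Enzymatically made aptamers are cut at aminoallyl-dU in both reactions, so that band could be a flanking modified residue, even if the ladder shows it too.

I'll mark the substitutions on the sequence and make my ladder from this strand. Then I'll assign its bands to A, G and aminoallyl-dU, and the DMS bands to G and aminoallyl-dU, without insisting that every modified site appears. If the edge band maps to the analogue, I'll label it that way and judge the tract by its guanines.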